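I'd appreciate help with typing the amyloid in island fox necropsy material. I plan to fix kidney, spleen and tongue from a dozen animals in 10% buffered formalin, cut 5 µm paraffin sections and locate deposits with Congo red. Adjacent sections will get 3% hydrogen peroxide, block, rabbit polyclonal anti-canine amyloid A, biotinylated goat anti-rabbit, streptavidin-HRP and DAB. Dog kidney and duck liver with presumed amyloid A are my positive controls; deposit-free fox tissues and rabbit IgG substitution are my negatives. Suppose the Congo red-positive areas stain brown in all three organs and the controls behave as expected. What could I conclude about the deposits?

The interpretation depends on whether anything other than amyloid A could turn the same deposits brown in three organs. Endogenous biotin is one candidate, since kidney and liver are rich in it and peroxide does not block it. However, it gives cytoplasmic staining, particularly in tubules, whereas amyloid is extracellular. Deposits tens of micrometres across are readily distinguished from neighbouring cells at roughly 1 µm resolution. Biotin would also show in the IgG-substituted sections, so clean negatives exclude it as the explanation.

A second possibility is that the antibody detects circulating serum amyloid A trapped in another kind of amyloid. During severe inflammation, plasma levels can reach roughly 0.1 to 1 mg/mL, while a compact deposit contains on the order of 100 mg/mL of fibril protein. Passively trapped precursor would therefore be at least a hundredfold scarcer. Amplified DAB staining saturates and can compress that difference, but plasma-derived signal should also appear in vessel lumens and the surrounding interstitium. It is unlikely to follow the Congo red outlines in three different tissues.

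Section thickness also deserves a thought, because 5 µm provides only about half to two-thirds of the optical path of the 8 to 10 µm often preferred for Congo red. Birefringence will be weaker, and tiny deposits could be missed, but this does not undermine those that are found. Most visible deposits will also span adjacent sections, allowing a direct comparison.

Provided the Congo red areas show the characteristic green birefringence under polarised light, the supported conclusion is that the affected foxes have systemic AA amyloidosis involving kidney, spleen and tongue. Recognition of fox protein by an anti-canine antibody is expected in such close relatives. The staining does not establish an inflammatory or inherited cause, or identify the precursor isoform. Mass spectrometry of microdissected deposits would add sequence information and confirmation independent of the presumed positive controls.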